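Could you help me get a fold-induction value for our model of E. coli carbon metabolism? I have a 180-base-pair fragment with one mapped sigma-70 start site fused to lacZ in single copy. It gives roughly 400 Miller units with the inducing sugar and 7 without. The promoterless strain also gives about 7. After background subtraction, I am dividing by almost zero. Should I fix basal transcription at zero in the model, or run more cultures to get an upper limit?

Your denominator needs a different control before you do either. The fragment's own background may lie below the promoterless reading, with basal transcription filling the gap. Extra cultures would only tighten a limit around the wrong zero, and a shift of a few units could change your ratio several-fold.

1. Use the mapped start to identify the −10 element, and inspect both strands for others.
2. Change its −7 thymine to adenine, or its −11 adenine to thymine, whichever spares regulator binding. Preserve length and junctions. If other promoters face lacZ, make single mutants and a version lacking them all.
3. Grow the intact, mutant and promoterless strains side by side, with and without sugar.
4. In each medium, subtract the fully inactivated mean from the intact mean. For independent cultures, the standard error is √(SE₁² + SE₂²).
5. Divide induced activity by basal activity only if the latter is clearly above zero. Otherwise, use its upper confidence limit to give an approximate minimum induction.

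Meanwhile, you can report strong induction, with the basal rate and fold change unresolved.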